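A figure shared by unlike people can hide what is happening to some of them. The Canadian FRAX calculator records past fractures as simply yes or no. People with several old fractures thus get the same entry as people with one, and their future risk is underestimated until the histories are distinguished.

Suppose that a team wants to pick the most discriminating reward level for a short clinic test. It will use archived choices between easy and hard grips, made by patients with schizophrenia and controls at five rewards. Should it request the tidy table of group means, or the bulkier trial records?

The label "patient", like that yes, may cover different kinds of people. Some choose hard on every trial, and they can be about three times as common among patients as among controls. They make patients seem more willing at low reward and can mask a high-reward deficit in the rest, so the team might pick its level for the wrong reason.

It should request the trial records. No fixed correction will serve, because laboratories disagree about the imbalance and it must be checked in this archive. Plot each person's choices and count the always-hard responders by group. Then, since a mixed model cannot be trusted to absorb them, report the contrast at each reward with and without them before choosing a level.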